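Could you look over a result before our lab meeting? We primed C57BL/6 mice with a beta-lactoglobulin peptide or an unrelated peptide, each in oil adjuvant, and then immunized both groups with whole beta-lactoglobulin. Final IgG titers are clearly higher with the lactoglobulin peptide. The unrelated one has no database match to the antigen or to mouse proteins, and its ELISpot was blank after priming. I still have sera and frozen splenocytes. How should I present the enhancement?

A gap like yours arises when the test peptide raises the response, when the control lowers it, or both. An unrelated peptide can reduce titers about threefold despite a clean homology search and a blank early assay. The evidence is narrow, and how often this happens is unknown, but your two groups cannot exclude it. For the meeting, say only that the groups differ.

Then repeat with both peptide groups and a concurrent adjuvant-only group, all receiving identical protein immunizations. Call the mean log10 titers T for test, C for control and A for adjuvant. Your present gap is T − C = (T − A) + (A − C), and only the first term represents enhancement. Estimate all three contrasts by ANOVA with Tukey intervals. Claim a benefit if T exceeds both A and C. If T sits near A with C below, report control suppression. Wide intervals settle nothing.

Meanwhile, test your final sera against the unrelated peptide, since antibodies to it may emerge only during protein immunization. A negative result would not replace the missing group.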